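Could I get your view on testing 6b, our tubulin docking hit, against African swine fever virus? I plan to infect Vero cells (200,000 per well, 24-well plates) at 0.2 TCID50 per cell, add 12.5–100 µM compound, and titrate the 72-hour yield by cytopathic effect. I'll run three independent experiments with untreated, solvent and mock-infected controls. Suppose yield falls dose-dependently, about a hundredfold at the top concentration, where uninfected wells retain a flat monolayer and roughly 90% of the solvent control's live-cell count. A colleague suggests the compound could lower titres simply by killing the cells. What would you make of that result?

Picture a Vero cell sitting in 100 µM 6b for three days. If the compound were killing it, it would round up, detach and drop out of the live count. Our uninfected wells show cells that stay flat and number about 90% of the control. Losing a tenth of the producers would cut yield roughly 1.1-fold, whereas we see a hundredfold. Even compounded over three or four rounds of infection, that gives only about 1.5-fold. For simple killing to explain the result, we would need to lose most of the cells.

Could our cell be alive but impaired? At 200,000 per well it soon has close neighbours and divides less, so it could tolerate a tubulin inhibitor that would harm a rapidly growing culture. That limits what we can claim about safety in dividing cells, but the infected wells have the same density, so this is the relevant control. A cell with disturbed microtubules might also transport virus poorly or fail to build viral factories, which would be a real host-directed antiviral effect. Selective early death of infected cells is not excluded, but nothing here points to it, and it would differ from general toxicity.

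Now we follow the harvested virus onto the titration plate, with some compound travelling alongside. Could that suppress the cytopathic effect? At a thousandfold dilution, 100 µM becomes 0.1 µM, over a hundred times below our lowest tested dose. Carryover would matter only if the endpoints fell in the first dilution or two, which is unlikely unless the control yield is very poor.

We should read this as genuine, dose-dependent inhibition of infectious virus production in Vero cells, about two logs at 100 µM, which your colleague's cell-killing explanation cannot account for. The potency is modest, and the result does not establish tubulin as the target. That needs a polymerisation assay or microtubule imaging, while porcine macrophages would test relevance to the natural host.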